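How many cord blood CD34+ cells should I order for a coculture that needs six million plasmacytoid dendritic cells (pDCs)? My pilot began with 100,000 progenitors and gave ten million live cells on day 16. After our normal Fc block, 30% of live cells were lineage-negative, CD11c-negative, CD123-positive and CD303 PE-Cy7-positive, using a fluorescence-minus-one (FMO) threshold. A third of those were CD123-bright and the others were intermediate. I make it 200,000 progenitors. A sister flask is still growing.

Your order could be threefold too small. CD123-intermediate cells in these cultures can bind anti-CD303 nonspecifically, probably through CD64, even after a normal block. An FMO lacks that antibody and cannot show where it sticks. Restain the sister flask before ordering.

1. Prepare tubes with no block, your normal block, purified human IgG, TruStain FcX, and IgG plus FcX. The combination matters most, because it can remove nearly all the false signal while sparing true staining. Since PE-Cy7 is a cyanine tandem, also test IgG plus a monocyte blocker against dye binding.
2. Begin with 2.5 µL of each blocker in 50 µL total, and titrate your IgG stock. Leave for 15 minutes at room temperature, then add antibodies without washing.
3. Gate live, lineage-negative, CD11c-negative cells. Read CD303 intensity and percent positive separately in the bright and intermediate populations. Adopt the block that leaves the least intermediate signal with bright-cell staining intact.
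4. If the intermediate signal disappears, record those cells as CD303-negative. If it remains, sort the subsets and measure CLEC4C mRNA before accepting it. If restaining proves impossible, mark it as unverified and possibly nonspecific.
5. Calculate yield per progenitor as live harvest × the fraction of live cells that are CD123-high and retain CD303, divided by progenitors seeded. Divide six million by that yield.

If only your bright cells qualify, the yield is 10,000,000 × 0.10 / 100,000, or ten pDCs per progenitor. You would need 600,000 progenitors, plus a margin for sorting losses and donor variation.

To check function, prime with IFN-β and IFN-γ for 24 hours, give CpG-A for 5–12 hours, and stain intracellular IFN-α. Expect a minority of bright cells and hardly any intermediate cells to respond. Some intermediate cells may mature later, but do not budget on that.

This advice rests on one protocol and few donors, so let your own restain set the order.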